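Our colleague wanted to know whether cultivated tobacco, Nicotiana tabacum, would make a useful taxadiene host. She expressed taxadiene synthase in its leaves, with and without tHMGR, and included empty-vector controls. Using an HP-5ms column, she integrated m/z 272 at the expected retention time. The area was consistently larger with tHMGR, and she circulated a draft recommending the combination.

The natural first move is to read a larger area as more product, but that requires the peak to contain only taxadiene. In the related Nicotiana benthamiana, HMGR and especially tHMGR raise a native compound that elutes just ahead of taxadiene and shares m/z 272, 257, 122 and 107. It can mimic a gain, and empty-vector leaves cannot reveal the mistake.

Whether cultivated tobacco does the same is uncertain, so she should test it by expressing tHMGR without the synthase. A peak in that window from those leaves cannot be the synthase's product.

She should scan all groups over m/z 30–300 and look for 218, 203, 175 and 147 on the peak's leading edge, comparing spectra with a taxadiene reference and the tHMGR-only extract. If two compounds are present, she should alter the oven program or column until mixed synthase-only and tHMGR-only extracts resolve.

The recommendation stands only if the separated peak grows, matches taxadiene's full spectrum and requires the synthase. If separation fails, the effect remains undetermined.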